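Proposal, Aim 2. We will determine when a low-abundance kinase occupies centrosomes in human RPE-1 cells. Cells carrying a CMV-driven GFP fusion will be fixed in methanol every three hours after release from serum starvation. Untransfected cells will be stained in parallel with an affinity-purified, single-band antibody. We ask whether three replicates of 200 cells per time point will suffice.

Review. The sample size depends on how long the kinase stays, and you would be judging that from an oversupplied protein. Surplus copies tend to persist, plausibly because whatever normally removes them cannot keep pace. A fluorescent reporter built to be destroyed unless an RNA protects it likewise glows without that RNA when made too fast, probably by outrunning degradation.

I therefore suspect that your fusion could make a short visit look continuous, as happens in Dictyostelium. The antibody could give the same impression by recognising a permanent centrosomal protein of similar size. Their agreement would validate neither, and extra replicates would repeat both errors.

Please first insert mNeonGreen at the endogenous locus, with no added promoter, confirm normal growth, and film through division alongside red tubulin. If the signal is faint, use tandem mNeonGreen and leave expression alone. A narrower window in these films would support my suspicion. Set the sampling interval and cell numbers from that window.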